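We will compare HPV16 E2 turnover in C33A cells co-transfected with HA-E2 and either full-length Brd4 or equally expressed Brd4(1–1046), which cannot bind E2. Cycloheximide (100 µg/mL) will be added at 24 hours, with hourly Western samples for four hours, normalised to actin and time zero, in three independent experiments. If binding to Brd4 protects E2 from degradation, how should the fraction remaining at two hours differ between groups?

Once cycloheximide stops translation, I am watching the existing E2 disappear. Normalising each group to its own time zero removes differences in starting amount, including any effect of Brd4 on the expression plasmid's promoter. E2 is normally short-lived, so hourly samples over four hours should cover a useful part of its decay, while actin should barely change.

I wonder first about endogenous Brd4, which could protect some E2 in the truncation group. To erase the difference, it would have to bind nearly all the available E2 already. With E2 overexpressed from a plasmid, that seems unlikely, so I expect it to narrow the gap at most. The truncated protein cannot compete for E2, and if it displaces endogenous Brd4 from chromatin, that gives no obvious reason for it to protect E2 as well as the full-length protein does.

Then I consider whether the protector itself lasts through the chase, since cycloheximide also stops Brd4 synthesis. Most of the added Brd4 would have to vanish early in the first two hours to abolish its effect. I expect it to outlast free E2, making that unlikely over so short an interval.

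I also think about recovery, because Brd4 can hold E2 on chromatin and a mild lysis could leave that pool in the pellet. A constant recovery fraction would cancel against time zero, but selectively discarding the protected pool could understate stabilisation. Ordinary whole-cell lysis in SDS avoids this, and nothing in the plan suggests a soluble-only extract.

If binding protects E2, I expect a larger fraction to remain at two hours with full-length Brd4 than with Brd4(1–1046), reflecting a longer half-life. Purely as an illustration, half-lives of four hours and one hour would leave about 70% and 25%, respectively. The direction is predictable, while the actual size of the gap must come from the blots.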